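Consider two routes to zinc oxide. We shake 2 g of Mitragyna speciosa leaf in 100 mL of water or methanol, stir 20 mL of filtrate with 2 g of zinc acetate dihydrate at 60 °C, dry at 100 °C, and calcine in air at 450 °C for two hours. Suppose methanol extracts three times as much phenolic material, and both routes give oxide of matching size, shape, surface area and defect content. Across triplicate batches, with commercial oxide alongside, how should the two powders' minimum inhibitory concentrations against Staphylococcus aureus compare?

We would expect the two powders to have about the same minimum inhibitory concentration. Zinc oxide inhibits bacteria through dissolved zinc, reactive oxygen species and contact with the cell surface, and these depend on the size, shape, area and defects that we have taken to be matched.

What could undo this is a coating of leaf compounds. Phenolics can be antibacterial, so if three times as much reached the finished powder, the methanol route might look more potent for reasons unrelated to the oxide. Our 20 mL of filtrate represents about 0.4 g of leaf and carries, as a rough estimate, 40 to 100 mg of extracted solids, while 2 g of zinc acetate dihydrate yields about 0.74 g of oxide. Had we stopped after drying at 100 °C, that organic material would still be present in an amount worth considering.

However, we then heat the solid in air at 450 °C for two hours. Phenolics and leaf alkaloids decompose well below that temperature, and in a batch this small most of the resulting char burns away. We may be left with traces of carbon and mineral ash, but these do not retain the activity of the original molecules. To shift a twofold dilution series reliably, such traces would have to roughly double or halve the powder's potency, which is implausible. The extract could still have mattered by shaping the particles as they formed, but here it has left them alike.

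The first expectation therefore holds. Across triplicate batches, we should find the same MIC against S. aureus for both routes, within the usual scatter of one twofold dilution and with neither consistently ahead. The commercial oxide may differ according to its own particle size and surface area, but the extra phenolics extracted by methanol should give our powder no advantage.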